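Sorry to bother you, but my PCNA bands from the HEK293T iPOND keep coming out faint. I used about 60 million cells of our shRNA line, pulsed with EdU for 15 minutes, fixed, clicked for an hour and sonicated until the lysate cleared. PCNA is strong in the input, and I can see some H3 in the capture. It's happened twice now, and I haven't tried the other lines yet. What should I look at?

My best bet is too little material. Standard iPOND uses about 100 million cells per sample, and PCNA sits only at active forks, whereas H3 covers the whole labelled tract. I'd scale up to at least that, with cells still subconfluent and roughly 100 µl of streptavidin bead slurry per 100 million.

Next, look at any delay before fixation, because PCNA leaves labelled DNA within minutes of removing EdU. Pulse with 10 µM EdU in warm, equilibrated medium, pour it off and immediately add 1% formaldehyde for 20 minutes, without washing first. Staggering the dishes makes this easier.

The click may also be inefficient, even with some H3 coming down. Make the ascorbate fresh, and use 10 µM biotin azide, 10 mM sodium ascorbate and 2 mM copper sulfate for one to two hours. A clear lysate doesn't guarantee good shearing either, so reverse the crosslinks in an aliquot and look for fragments of around 100 to 300 bp. Heat the beads in SDS sample buffer at 95°C for 25 minutes, then load most of the eluate beside 0.1% input.

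Finally, the knockdown itself could reduce the number of forks or the PCNA on them. The most informative next experiment is to run your control shRNA line alongside, with a no-click sample to show that the H3 is specific. If both proteins are weak in both lines, suspect labelling, click or capture. If both are weak only in the knockdown, check its EdU incorporation by flow cytometry. Comparable H3 with less PCNA in the knockdown suggests a real phenotype.

If PCNA stays faint in the control despite good H3 capture, try a more sensitive ECL substrate, then native iPOND (aniPOND), which often improves recovery.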